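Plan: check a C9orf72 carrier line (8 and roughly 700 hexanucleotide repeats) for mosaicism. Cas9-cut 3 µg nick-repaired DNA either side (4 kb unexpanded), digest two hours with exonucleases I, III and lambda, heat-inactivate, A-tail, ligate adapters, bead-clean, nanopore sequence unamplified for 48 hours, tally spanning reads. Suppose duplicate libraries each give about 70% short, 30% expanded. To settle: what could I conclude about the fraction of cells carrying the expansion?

I start with the arithmetic. If every cell carries one expanded allele, half the molecules are expanded. Taking 30% literally would mean that 60% of cells carry the expansion, but that assumes both alleles are equally likely to yield a spanning read.

Are they? Roughly 700 repeats add about 4.2 kb, so I am comparing a 4 kb fragment with one of about 8 kb, half of it pure GC repeat. The longer molecule offers more opportunity for breakage or residual nicks that admit exonuclease, and it tends to load into pores less readily. The repeat can also form secondary structures and basecall poorly, causing reads to end early or fail filtering. Skipping PCR removes none of these losses, and although bead cleaning could favour longer DNA, it discriminates little at these sizes.

How much bias would I need? A fully heterozygous line gives 70:30 if expanded molecules are recovered about 43% as efficiently as short ones. That roughly 2.3-fold disadvantage seems entirely plausible across these steps. Duplicate libraries would share it, so their agreement cannot distinguish bias from mosaicism.

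I could conclude that the expansion is present, but not that only 60% of cells carry it. The result is compatible with every cell being a carrier, which is my likelier reading. To measure the fraction, I would calibrate recovery against DNA with an independently verified allele ratio and similar repeat length, or genotype single-cell clones by repeat-primed PCR and Southern blot.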